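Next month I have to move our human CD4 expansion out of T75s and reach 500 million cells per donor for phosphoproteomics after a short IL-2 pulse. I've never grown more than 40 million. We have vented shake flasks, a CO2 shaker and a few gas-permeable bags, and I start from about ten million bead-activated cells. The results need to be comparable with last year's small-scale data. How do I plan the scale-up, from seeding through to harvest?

I'd use the gas-permeable bags and keep them static, as that's closest to your T75s. Days of shaking disrupt T cell clusters and can lower surface CD25 on activated CD4 cells, even when they grow normally in IL-2. CD25 is part of the high-affinity IL-2 receptor, so that could shift the very response you're measuring. Keep last year's medium, serum, bead ratio, IL-2 dose and harvest day wherever possible.

You need about six doublings, usually 10 to 14 days. Seed in flasks at 0.5 to 1 million per mL and move to bags at around 50 million cells. Count every two days, diluting to 0.5 million per mL with fresh IL-2 medium and staying below about 1.5 to 2 million. Aim for 650 million to cover losses, which means roughly 500 mL per donor, so check bag capacity now. If you run short, use T175s lying flat at your usual medium depth. Shake flasks would need their own validation. Agitation doesn't lower CD25 in every system, so check its intensity and pSTAT5 against static cells from the same donor.

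Before harvest, remove the beads, wash, and rest without IL-2 exactly as before. Pulse at the same cell density and duration in staggered, manageable batches, including unstimulated controls. Quench in ice-cold PBS, spin cold, and lyse immediately with phosphatase inhibitors.

Pilot one donor now in a bag alongside a T75, comparing growth, CD25 and a pSTAT5 dose response, and rehearse the harvest. If reaching 500 million takes longer than last year's culture, start with more cells, because older cultures respond differently.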